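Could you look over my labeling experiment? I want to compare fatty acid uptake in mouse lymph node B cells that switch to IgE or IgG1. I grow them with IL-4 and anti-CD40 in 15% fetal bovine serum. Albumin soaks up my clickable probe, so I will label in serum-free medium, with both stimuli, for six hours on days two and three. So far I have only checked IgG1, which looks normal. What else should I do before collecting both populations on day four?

Put 100 ng/mL corticosterone in the labeling medium. Serum supplies glucocorticoids that help mouse B cells switch to IgE, and two six-hour gaps are enough to shrink that population despite continued stimulation. IgG1 hardly responds, so your check would miss the loss. Corticosterone restores IgE without adding protein. B-27 supplement also works, but its albumin would bind your probe.

First, divide each mouse's cells among continuous serum, plain labeling medium, and labeling medium with several steroid doses around 100 ng/mL. Match washes and solvent, and return everything to serum after each labeling period.

At 96 hours, remove receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, fix, and stain intracellularly for both isotypes. Using IgE-positive percentages, calculate (supplemented − unsupplemented) / (continuous serum − unsupplemented). Take the dose closest to one, since too much steroid can push IgE above normal.

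Restored switching does not establish that lipid handling is unchanged, so also compare probe signal per cell with and without corticosterone.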